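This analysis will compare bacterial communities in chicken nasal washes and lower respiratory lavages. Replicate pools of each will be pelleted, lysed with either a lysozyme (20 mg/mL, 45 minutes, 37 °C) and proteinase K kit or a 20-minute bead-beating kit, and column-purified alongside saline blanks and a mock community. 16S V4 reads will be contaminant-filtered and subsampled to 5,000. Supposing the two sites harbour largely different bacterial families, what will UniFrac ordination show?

UniFrac measures how much phylogenetic branch length differs between samples, so largely different families should put the two sites far apart. What I need to consider is whether processing could shrink that distance or create a larger one.

Lysis is my first concern. Lysozyme works poorly on some organisms, notably staphylococci, while prolonged bead beating opens tough cells but shears DNA. A V4 amplicon is short enough to tolerate the shearing, and lysozyme followed by proteinase K should recover at least some DNA from most families. For the kit to dominate, it would have to replace much of the apparent community. I expect it instead to shift proportions within each site, which will be more visible in weighted UniFrac. The mock will show the direction of that bias.

I also wonder about low biomass in the lavage, where reagent contaminants could make samples cluster by kit. They would need to make up much of the library after filtering. Pooling, pelleting and screening against blanks make that unlikely, although a weak lavage could fall below 5,000 reads or scatter in unweighted UniFrac. That depth will miss rare taxa but readily captures differences among the main families.

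I therefore expect nasal washes and lower respiratory lavages to form distinct clusters, most likely separated along the first axis in both weighted and unweighted UniFrac. Extracts from the two kits should group with their own site, with a smaller offset between kits within each cluster.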